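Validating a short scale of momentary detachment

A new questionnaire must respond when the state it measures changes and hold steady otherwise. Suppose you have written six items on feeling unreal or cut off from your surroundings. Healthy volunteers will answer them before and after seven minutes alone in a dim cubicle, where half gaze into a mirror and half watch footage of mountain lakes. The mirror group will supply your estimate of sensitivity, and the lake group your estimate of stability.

The lake group cannot be assumed to be stable. Passive, solitary viewing in dim light itself raises depersonalization/derealization (DPDR) in people with average or high trait dissociation. A good scale will register this real change, and so appear both less stable and less able to separate the groups.

Give the reference group a neutral factual article to read instead, keeping the cubicle, lighting, and duration identical. Retain the footage only as a third arm. Collect trait dissociation on another day, and administer established measures of DPDR and absorption alongside the new items at each assessment. Score the two separately, because reading can raise absorption while leaving DPDR nearly unchanged. An item about losing track of time may therefore move in every group.

Fit condition × time × trait dissociation, allowing for repeated measures. Contrast reading with the other arms combined, then footage with mirror gazing. Support for reading is still limited, so confirm on the established measure that readers' DPDR holds steady at low, average, and high trait levels before judging your new scale.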